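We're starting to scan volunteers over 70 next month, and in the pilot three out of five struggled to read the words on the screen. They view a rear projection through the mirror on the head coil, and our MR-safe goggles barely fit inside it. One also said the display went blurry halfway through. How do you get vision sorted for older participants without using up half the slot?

Do the fitting before they enter the scanner room. Ask volunteers to bring their prescription, and ask about cataracts and macular disease when booking. Measure the distance from eye to mirror to screen, then have them read your actual stimuli at that distance and size in the waiting room.

The likeliest problem is focus, since people over 70 have almost no accommodation. Start with their distance prescription and add the reciprocal of the viewing distance in metres, so +1.00 D at one metre, then try half a dioptre either side. Their reading prescription will often be too strong.

Replace the goggles with slim MR-safe frames and interchangeable lenses, roughly -6 to +6 D, and test the fit in your coil. Habitual contact lens wearers can keep theirs in, while marked astigmatism may need cylinder lenses. Use high-contrast sans serif letters about one degree tall, enlarging them for everyone if reading remains slow.

The mid-session blur was probably fogging or dry eyes. If blinking clears it, it's dryness, so offer blink breaks and their usual drops. Misted lenses need antifog wipes and a ventilation gap. Otherwise, look for slipped frames, then check projector focus once it's warm.

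Finally, have them read words from the screen's centre and corners before the localiser, and recheck between runs. With lenses chosen beforehand, this takes about a minute.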